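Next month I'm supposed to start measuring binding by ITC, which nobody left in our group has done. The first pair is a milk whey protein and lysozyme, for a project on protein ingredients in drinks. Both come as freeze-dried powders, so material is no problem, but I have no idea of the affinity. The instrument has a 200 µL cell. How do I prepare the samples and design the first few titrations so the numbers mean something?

Start with about 100 µM whey protein in the cell and 1 to 1.5 mM lysozyme in the syringe, at 25 °C.

- Dialyze both overnight in the same beaker of 10 mM phosphate, pH 7, without NaCl, since binding is probably electrostatic and powders carry salts. Spin, degas and measure concentrations by A280. Allow 300 µL for the cell and 70 µL for the syringe.
- Practice with water into water, then calcium into EDTA.
- Use a discarded 0.4 µL injection, then eighteen of 2 µL, 150 seconds apart, stirring at 750 rpm.
- Subtract a titration of lysozyme into dialysate.

Adjust the cell concentration toward 10 to 100 times the Kd, then run triplicates. If heats are tiny, change temperature by 10 °C or try 10 mM HEPES, since the phosphate alone contributes about 20 mM ionic strength and may screen the attraction. Inspect the recovered sample, because these pairs can phase separate. If it is cloudy, lower concentrations or add NaCl in 5 to 10 mM steps, as even a little can weaken binding sharply.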